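Give a worm carbon dioxide, and calcium in one sensory neuron dips, then rises. Remove a certain signalling gene and the rise disappears. Delete only part of its promoter and the rise persists, even though behaviour is disrupted. Nobody knows why, although residual expression is a candidate.

With only the promoter mutant, you'd declare the gene unnecessary for that rise. Interfering with a gene's controls is a weaker guarantee than taking the gene away. Now try a bacterium.

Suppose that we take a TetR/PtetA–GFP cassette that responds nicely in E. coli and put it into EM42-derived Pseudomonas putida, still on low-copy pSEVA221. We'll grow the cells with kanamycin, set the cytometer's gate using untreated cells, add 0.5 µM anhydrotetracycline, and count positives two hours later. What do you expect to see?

Our untreated cells are the promoter mutant of this story: the gene is present and merely presumed silent. If they glow, our gate goes too high, and we count too few positives. We might even decide that the cassette doesn't express here.

The worm can't tell you how large the error is. It happens that this cassette can be almost completely on without inducer in this lineage, again for unknown reasons. Expect roughly onefold induction, and hardly any positives. Other labs see real induction with their Tet designs, so test your own plasmid.

Set the gate on empty-vector cells, your equivalent of the missing gene. Sample both species, with and without inducer, at zero, one and two hours. If the treated and untreated peaks coincide well above empty vector, treat the cassette as always on.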